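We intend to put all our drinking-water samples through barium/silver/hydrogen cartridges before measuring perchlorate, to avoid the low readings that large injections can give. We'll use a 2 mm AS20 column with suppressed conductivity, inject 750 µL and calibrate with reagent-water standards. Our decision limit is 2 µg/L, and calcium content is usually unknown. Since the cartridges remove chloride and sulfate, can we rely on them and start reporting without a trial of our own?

No. The cleanup works well in chloride and sulfate solutions at 5 µg/L, where recovery is nearly complete, but expect results about 15% low near 1 µg/L. Your limit lies between those levels, where a modest loss could turn a fail into a pass. Laboratories also differ in how much the matrix lowers their readings, so you need recovery figures from your own water and instrument.

1. Find out whether you need cartridges. At 750 µL, run triplicates of untreated water, that water spiked with 2 µg/L, and a 2 µg/L reagent-water standard. Recovery (%) is 100 × (spiked − unspiked response) / standard response. If it is 85–115%, you can inject directly with no correction.
2. If it is low, try 500 µL and recheck, allowing for a quantification limit of about 1.5 µg/L.
3. If you still need cleanup, add calcium chloride, as your calcium is unknown. Invert each new cartridge and rinse it with 15 mL of water. Hold it vertical for loading, stay at or below 2 mL/min, and send the first 6 mL to waste.
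4. Use 2 mm AG20/AS20 columns, 35 mmol/L KOH, 0.25 mL/min, 30 °C and a suppressor current of 22 mA. Inject 750 µL, run for 30 minutes and calibrate from 1.5 to 15 µg/L. Whenever resolution is under 1.3, start again from the original sample with an unused cartridge.
5. Take a blank, a standard, and your unspiked and spiked water through the whole cleanup, then calculate recovery again. This is the essential step, since clean calibration standards and repeatable peaks cannot show what your treated samples lose.

If recovery at 2 µg/L stays outside 85–115%, raise your reporting limit or move to heart-cutting or mass spectrometric detection. If it falls inside, start reporting against your limit with the results uncorrected.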